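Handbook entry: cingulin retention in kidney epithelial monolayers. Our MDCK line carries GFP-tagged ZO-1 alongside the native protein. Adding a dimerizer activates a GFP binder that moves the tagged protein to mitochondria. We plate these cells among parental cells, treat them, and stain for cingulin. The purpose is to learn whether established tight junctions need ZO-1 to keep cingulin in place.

1. Test the tagged line with and without native ZO-1. Do not count on rescue, because sudden extraction may break shared complexes or drag native molecules away. Stain for ZO-1 location, since a normal blot shows only abundance.
2. Find the shortest treatment that clears junctional GFP. Fix then, and hourly afterward. Released partners can return within an hour, and knockouts may have adapted, so late samples and knockouts can both hide a dependence.
3. Measure cytoplasmic cingulin in a fixed-size circle clear of membranes, cell by cell outward from each tagged patch. Average per monolayer, and take reference cells where the profile reaches baseline. Parental neighbors share junctions with targeted cells and may be disturbed too.
4. Include untreated, dimerizer-only and binder-without-target wells to reveal effects of the tools.
5. Confirm by inducible cleavage. Check total cingulin, E-cadherin and actin to exclude degradation and general damage.

Dominant disruption is known from Dishevelled in fly wings and may not apply to ZO-1. Check by varying the ratio of tagged to native protein.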